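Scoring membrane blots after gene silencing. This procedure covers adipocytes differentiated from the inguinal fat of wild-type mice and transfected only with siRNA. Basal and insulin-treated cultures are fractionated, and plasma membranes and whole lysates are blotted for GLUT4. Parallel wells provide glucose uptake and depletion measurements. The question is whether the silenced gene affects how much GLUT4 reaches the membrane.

Knockdowns are normally scored directly against non-targeting controls, which can give false negatives when a tagged GLUT4 reporter supplies the signal. These cells contain only native GLUT4, so score them as usual, without a reporter comparison.

1. Confirm depletion and fraction purity, since failure of either can hide an effect.
2. Divide loading-corrected membrane GLUT4 by the matching non-targeting value, because this isolates the knockdown's effect at each dose.
3. Check lysate GLUT4 to detect protein loss.
4. Report reproducibly unchanged membrane GLUT4 and uptake as no detectable effect at that depletion.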